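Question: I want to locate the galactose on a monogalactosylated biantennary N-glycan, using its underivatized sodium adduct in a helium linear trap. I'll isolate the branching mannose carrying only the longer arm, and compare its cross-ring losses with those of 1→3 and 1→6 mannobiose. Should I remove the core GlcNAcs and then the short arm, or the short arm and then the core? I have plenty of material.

Best answer: You have two paths to what looks on paper like one ion, and references that took neither. A fragmentation pattern is an empirical property of an ion as it was prepared. Reaching the same mass by another path doesn't guarantee the same pattern, and any difference is liable to be read as structural.

If your galactose is on the 6-arm, your first path ends by cutting the 3-arm off the branching mannose. That particular step roughly doubles the ratio of the 90 Da loss to the 60 Da loss, though nobody knows why. The tallest of the three diagnostic peaks would then be the same as in your 1→3 reference, pointing you to the wrong arm.

So take the core off last. A 1→6 linkage then gives losses of 60, 90 and 120 Da at about 5:3.5:1, as an unbranched sugar does, instead of the 4:6:1 obtained when the 3-arm goes last. On either path, call 1→3 only if the 90 Da loss is at least five times each of the others. These ratios may vary with the glycan and the instrument, so spend some spare material on a check: start again from the intact glycan and swap the order. A longer 6-arm should switch between those two patterns.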